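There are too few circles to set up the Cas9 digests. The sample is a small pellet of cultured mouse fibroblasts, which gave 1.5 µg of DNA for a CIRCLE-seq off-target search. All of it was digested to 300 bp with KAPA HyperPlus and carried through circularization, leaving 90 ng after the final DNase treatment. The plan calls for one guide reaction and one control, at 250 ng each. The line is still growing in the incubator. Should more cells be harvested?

Harvest more cells and repeat the same preparation on a larger scale. Recovery was 90 ng divided by 1,500 ng, or 6%, which is good for this assay. Two reactions therefore require 500 ng divided by 0.06, or about 8.3 µg. Extracting 10 µg leaves some margin.

A shortage of circles deserves a second look when the DNA was sonicated. Recovery can then be 1% or far less, and changing to enzymatic fragmentation may remove the need for more material. This sample was digested with HyperPlus, so it has already been fragmented enzymatically. The preparation worked, and the input was simply too small.

1. Extract the new DNA as before and elute it without EDTA, which would inhibit the digestion.
2. Check on a small portion that the previous digestion time still gives about 300 bp, then fragment the rest in tubes of the same size and loading as before.
3. Repair and A-tail the ends, attach the uracil-containing stem-loop adapter, and treat with lambda exonuclease and exonuclease I.
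4. Open the adapters with USER enzyme and treat with polynucleotide kinase. Ligate into circles at 5 ng/µL, increasing the volume to hold that concentration, and finish with Plasmid-Safe DNase.
5. Measure the product and confirm that you have at least 500 ng, since recovery can vary between batches.
6. Incubate 250 ng with 90 nM Cas9 and 90 nM guide in 100 µL, run the control in parallel, and make and sequence both libraries.

Read the results as usual. Look for the intended site among the highest-ranked hits and for a consensus that fits the guide and PAM. Examine any strange reads for joins between nearby opposite strands, a minor by-product of the digestion. Test candidate sites by amplicon sequencing of edited and wild-type cells, allowing for background of roughly 0.1%.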